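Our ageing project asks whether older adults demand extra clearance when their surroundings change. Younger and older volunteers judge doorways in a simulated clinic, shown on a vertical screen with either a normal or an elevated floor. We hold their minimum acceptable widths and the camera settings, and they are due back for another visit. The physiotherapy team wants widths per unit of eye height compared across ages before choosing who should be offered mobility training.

Perceived eye level in pictures can miss the vanishing point and follow the floor upward, so apparent caution could reflect a mistaken denominator.

1. Recreate each volunteer's viewing conditions, because eye level depends on them.
2. Collect eight eye-level line placements per scene, half descending and half ascending, to offset starting bias.
3. Convert to scene units with H = hD/d, using the mean line's screen height above that doorway's base (h), simulated doorway distance (D) and screen distance (d).
4. Compare ages on both width/H and the geometric ratio, because support for H is limited. Flag disagreements before recommending training.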